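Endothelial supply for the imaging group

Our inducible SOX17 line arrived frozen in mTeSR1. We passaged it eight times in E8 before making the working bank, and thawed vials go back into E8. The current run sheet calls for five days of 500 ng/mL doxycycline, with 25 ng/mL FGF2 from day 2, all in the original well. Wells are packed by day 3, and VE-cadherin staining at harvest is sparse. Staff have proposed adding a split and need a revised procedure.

Add the split and keep the present bank. Maintenance medium is a suspect when cells enter induction from mTeSR1 or a similar albumin-containing formulation, since limited evidence suggests that they convert less completely than E8-adapted cells. Our bank was made after eight passages in E8, so the shipping medium gives no reason to adapt it again. The missing replating step is the evident fault.

1. Thaw a working vial into E8 with Y-27632 overnight, and expand as usual. The inhibitor improves survival after thawing.
2. Begin day 0 by feeding Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline. Continue doxycycline through day 5, because weaker or briefer induction converts fewer cells.
3. Dissociate on day 2 and reseed at lower density. This is the important revision, because replating can greatly increase the VE-cadherin-positive fraction. On the first run, try two or three densities and leave one well undisturbed to confirm the benefit.
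4. Give 25 ng/mL FGF2 from the split until collection. Cells need it for good CD31 expression, and higher amounts add little. Do not swap in VEGF or EGF, which work poorly here.
5. Carry one well without doxycycline and another without FGF2. These show the background staining and what each addition contributes.
6. Run flow cytometry for CD31, CD34 and VE-cadherin on days 5–8, and record the best day on the run sheet. Score CD31/CD34 double-positive cells, since CD34 and VE-cadherin alone can overstate conversion.
7. Transfer cells intended for extended imaging to EGM-2 with SB431542, which supports continued growth. A decline in CD34 is normal provided that CD31 and VE-cadherin persist.
8. Before releasing the first revised batch, test acetylated LDL uptake, tube formation and the ICAM1 response to TNF-α, because markers alone do not prove function.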